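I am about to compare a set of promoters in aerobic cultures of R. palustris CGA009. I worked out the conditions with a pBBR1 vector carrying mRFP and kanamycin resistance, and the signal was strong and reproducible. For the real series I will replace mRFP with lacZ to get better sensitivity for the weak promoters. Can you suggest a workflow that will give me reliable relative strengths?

Your pilot and your series carry different cargo, and in this strain that can decide whether kanamycin works. With lacZ, pBBR1 can fall well below one copy per chromosome while the culture grows and makes enzyme. Start with gentamicin at 300 µg/mL instead.

First, time how quickly each drug arrests wild type in your medium, then plate without antibiotic and watch ten days for survivors. Favor rapid, irreversible arrest.

Next, build one real lacZ construct, with the marker reversed or followed by a terminator so that its transcription does not count as promoter activity. Extract total DNA from several transformants at mid-exponential phase. Quantify the marker and chromosomal dxs by qPCR, accepting standard curves of 90–110% efficiency, and divide the first by the second. A value under one indicates poor maintenance and calls for another marker before a higher dose.

The evidence for this default rests on few replicates, so let your own ratio decide. Clone the remaining promoters after it passes, and recheck in any new growth mode.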